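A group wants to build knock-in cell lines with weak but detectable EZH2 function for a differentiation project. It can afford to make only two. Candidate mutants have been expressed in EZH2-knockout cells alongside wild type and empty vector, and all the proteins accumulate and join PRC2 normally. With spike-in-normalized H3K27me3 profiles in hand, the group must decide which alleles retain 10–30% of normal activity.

**What is missing before alleles are chosen?**

The group needs a parallel rescue with catalytically dead EZH2, so it can score 100 × (mutant − dead)/(wild type − dead).

**Why not subtract empty vector?**

Knockout can raise EZH1, while active and inactive rescues both lower it. Empty vector thus appears to include compensation that these mutants lack.

**How could the choice go wrong?**

Suitable alleles could look inactive, while overly strong ones fall into the desired window. The gap is not established across cell lines, so measure both baselines.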